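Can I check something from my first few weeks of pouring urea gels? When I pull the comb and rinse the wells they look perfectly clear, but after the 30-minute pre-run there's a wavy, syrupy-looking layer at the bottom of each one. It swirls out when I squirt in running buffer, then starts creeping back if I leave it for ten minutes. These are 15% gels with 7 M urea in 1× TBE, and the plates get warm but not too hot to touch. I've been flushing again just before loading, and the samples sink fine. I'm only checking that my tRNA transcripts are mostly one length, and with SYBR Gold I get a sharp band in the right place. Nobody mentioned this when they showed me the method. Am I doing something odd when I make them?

No, that's completely normal. The syrupy layer is urea diffusing out of the gel, which contains 7 M, into the running buffer, which has none. The urea solution is denser than the buffer, so it pools at the bottom of the wells, and it bends light differently, which gives the wavy look. It keeps coming back because the gel holds a large supply, and the warmth of the pre-run speeds up diffusion. Flushing becomes such a habit that people forget to mention it.

You're already doing the right thing about it. Left in place, the layer stops samples from settling evenly and can give smeared or crooked bands. Yours sink properly and give a sharp band of the right size, and warm plates are just what you want for keeping tRNA denatured.

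The only thing to watch is timing, and this order makes it easy when you have more samples:

1. Near the end of the pre-run, heat your samples in loading buffer as usual, so they're ready before you touch the wells.
2. Switch off the power and flush each well with buffer from the upper tank until the swirls disappear. A syringe with a fine blunt needle or a gel-loading tip works well.
3. Load within a couple of minutes, with the tip near the bottom of the well so the sample forms a thin layer. For a full comb, flush and load five or six wells at a time, aiming gently away from those already filled.
4. Restart the run promptly, while the gel is still warm.

If a sample ever hovers or spreads instead of sinking, the urea has probably just built up again, so flush the remaining empty wells and carry on. For checking that your transcripts are mostly one length, these gels are doing their job, and you can keep pouring them exactly as you are.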